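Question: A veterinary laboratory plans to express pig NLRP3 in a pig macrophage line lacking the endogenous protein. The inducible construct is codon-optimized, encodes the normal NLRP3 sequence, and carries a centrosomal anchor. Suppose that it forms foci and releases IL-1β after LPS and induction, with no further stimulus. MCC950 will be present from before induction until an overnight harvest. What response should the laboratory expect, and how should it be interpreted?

Model answer: An engineered gathering point has replaced the protein's natural activating signal. A drug that favours a target's dormant conformation is sensitive to such a change, because close packing may tip the target away from dormancy. Arriving first need not help the drug if the packing force persists.

Here the anchor supplies the packing, and the dormant conformation is the closed NACHT domain stabilized by MCC950. Inhibition may therefore fall short. The laboratory could wrongly infer that pig NLRP3 is inherently insensitive, or that the fusion signals without NACHT.

The grounds for suspicion come from a few engineered fusions in mouse macrophages. There, scaffold-driven activation can make wild-type NLRP3 resistant to MCC950 despite pretreatment, probably by loosening the closed conformation. Other NLRP3 inhibitors retain activity, so the resistance does not imply that NACHT is dispensable. Whether the pig protein behaves this way must be tested.

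The laboratory should compare 0.1–10 µM MCC950 on the fusion and on unfused pig NLRP3 stimulated with nigericin, normalizing each to its own vehicle. Resistance confined to the fusion would implicate the scaffold. It should also titrate oridonin and CY-09, beginning with the mouse ranges of 0.5–2.5 and 1.5–6 µM. Suppression at doses that spare a trimerized pyrin domain, together with loss of activity in an ATP-binding Walker A mutant, would show that the signal still runs through NACHT.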